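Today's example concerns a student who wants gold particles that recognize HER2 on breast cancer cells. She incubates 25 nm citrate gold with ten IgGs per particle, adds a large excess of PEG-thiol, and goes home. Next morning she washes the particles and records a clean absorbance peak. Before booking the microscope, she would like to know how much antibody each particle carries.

You might say ten, since the PEG should just fill the gaps. Yet she could find nothing detectable. Sulfur binds gold strongly and probably pushes adsorbed protein off, however early or sparsely that protein arrived.

So give the antibody its own sulfur anchor. She should incubate each mole of IgG with 2.5 moles of 5 kDa orthopyridyl disulfide-PEG-succinimidyl valerate overnight in HEPES-buffered saline at pH 8.6. The product gets two hours with bare gold, followed by the overnight backfill, all at 4 °C. After washing, she can plan on roughly five of her ten remaining.

Not every laboratory sees adsorbed antibody disappear, so she should make both versions and count. She measures the gold by absorbance, releases protein with DTT and SDS, heating at 95 °C for 15 minutes, and spins out the metal. A fluorescently stained gel with plain and PEGylated standards gives protein mass. Divide that by molar mass, then by moles of particles. And remember that an empty lane only means less than her faintest visible standard.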